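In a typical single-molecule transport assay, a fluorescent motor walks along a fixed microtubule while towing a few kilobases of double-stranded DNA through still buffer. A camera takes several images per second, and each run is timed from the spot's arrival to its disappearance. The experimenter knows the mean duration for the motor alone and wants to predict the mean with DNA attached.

Most people would calculate drag, find far less than a piconewton, and predict no change. However, disappearance requires both detaching and diffusing away.

Moving a distance x takes about x²/(2D), with D the diffusion coefficient. A 3 kb DNA lowers D roughly tenfold, extending the opportunity to rebind. Over tens of nanometers, the gap remains below a millisecond and goes unseen.

Let p be the probability that cargo converts an escape into rebinding. A visible run then contains, on average, 1 + p + p² + … = 1/(1 − p) ordinary runs. With brief gaps and unchanged intrinsic detachment, τ_cargo = τ_bare/(1 − p), and durations stay exponential.

For kinesin-1, plan on roughly 35-50% longer runs, corresponding to p between a quarter and a third. This size and mechanism remain provisional.

To check, label the DNA separately, record long enough for a doubled mean, fit runs with and without DNA using one cutoff, and bootstrap the ratio. Confirm unchanged speed and no DNA sticking. Shorter DNA should reduce the ratio.

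The derivation fails for a taut tether, because recoil exposes detachments as slips.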